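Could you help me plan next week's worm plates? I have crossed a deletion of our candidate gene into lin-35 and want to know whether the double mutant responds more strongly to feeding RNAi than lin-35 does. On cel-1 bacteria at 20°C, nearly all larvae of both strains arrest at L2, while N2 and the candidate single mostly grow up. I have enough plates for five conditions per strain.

You need a weaker dose, but probably only slightly weaker. Since N2 escapes, lin-35 may barely cross the knockdown threshold for arrest. Replacing a third of the culture with empty-vector bacteria can remove nearly all its arrest, so a twofold series could skip the useful range in its first step.

Match the culture densities and seed mixtures containing 100%, 85%, 75%, 67% and 50% cel-1 culture by volume. Test lin-35, plus the double if possible. Take the strongest mixture that arrests roughly 5–20% of lin-35 larvae. That low baseline is fine because you are looking only for an increase. If arrest collapses between two mixtures, try the weaker on the double or test between them. Go below 50% only if arrest is still high there.

Then compare the double with both singles on one batch of plates at 20°C, with vector-only controls for each, and confirm with a weak clone such as myo-2. Two parts cel-1 to one part vector is my first guess, but the evidence is thin, so let your pilot decide.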